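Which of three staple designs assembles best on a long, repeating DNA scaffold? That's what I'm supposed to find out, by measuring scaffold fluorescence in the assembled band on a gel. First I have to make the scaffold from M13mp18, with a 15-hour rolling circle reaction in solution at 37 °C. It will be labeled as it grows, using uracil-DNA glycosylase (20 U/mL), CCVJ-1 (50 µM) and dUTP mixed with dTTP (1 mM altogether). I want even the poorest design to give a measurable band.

Those bands depend on a bright scaffold preparation, which makes the dUTP share my first decision. My instinct would be to check a few mixes after an hour and take the strongest. But the advantage of high dUTP in this system lasts only some 100 minutes, and lengthy syntheses are brighter below 2%.

So I'll make four small preparations, containing 0, 1, 10 and 100% dUTP within the fixed 1 mM, and watch their fluorescence right through to 15 hours. The one lacking dUTP sets the background that real labeling must clearly beat. I'll compare the one-hour and final rankings and go by the final one.

There's also the dye budget. Past 5% dUTP, a spent pool would give more sites than 50 µM CCVJ-1 could capture. That could conceivably leave a fragile scaffold, so I'll look at the product on a gel before folding it.

I'll budget for one batch at 1% dUTP, confirm it at hour 15, and divide that batch among all three staple designs.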